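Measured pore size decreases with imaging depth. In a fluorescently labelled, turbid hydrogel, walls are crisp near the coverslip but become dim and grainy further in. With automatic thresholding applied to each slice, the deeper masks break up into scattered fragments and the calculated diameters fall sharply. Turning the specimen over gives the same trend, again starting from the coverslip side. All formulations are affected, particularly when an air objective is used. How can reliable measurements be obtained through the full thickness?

Switch to a water-immersion objective, compensate for signal loss with depth, and measure only as deep as the walls remain resolved. Your flip test shows that the trend is optical. Scattering and refractive index mismatch dim and blur the walls, until automatic thresholding starts classifying noise as wall and chops the pores into fragments.

1. Reduce the mismatch first. Use a long-working-distance water objective, such as a 20x or 25x, with a No. 1.5 coverslip, and adjust the correction collar for maximum brightness at mid-depth. An air objective also compresses the z scale in aqueous samples, so existing stacks need their spacing multiplied by roughly 1.33, or more at high numerical aperture, unless already corrected.

2. Recover signal during acquisition. Ramp laser power with depth to keep wall brightness steady, average two to four times, and open the pinhole to about 1.5 Airy units if resolution allows. Extra gain will not replace lost photons. A far-red label also helps because longer wavelengths scatter less.

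3. Stop thresholding each slice independently. Apply a small 3D median filter, normalise to a smooth fit of wall intensity against depth, then use one threshold for the stack and remove isolated specks. This can rescue dim slices, but not those where the walls are lost in noise.

4. Establish the usable depth. Plot wall contrast, pore fraction and diameter against depth, and stop where they begin to drift. To test the cutoff, image a shallow plane at reduced power until it is as grainy as the deep ones, and see whether its measured pore size falls.

Imaging from both faces doubles your reach. If that still misses the centre, cut the hydrated gel with a razor or vibratome and image across the cut face, starting below the damaged layer. This is usually the most dependable route for thick, turbid gels. For intact specimens, try two-photon imaging or index matching with iodixanol, checking that the latter does not change the swelling.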